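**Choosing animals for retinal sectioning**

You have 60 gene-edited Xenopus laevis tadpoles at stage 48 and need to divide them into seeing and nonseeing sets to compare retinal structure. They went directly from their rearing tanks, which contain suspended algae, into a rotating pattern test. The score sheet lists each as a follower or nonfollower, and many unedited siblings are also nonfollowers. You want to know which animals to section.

Retest before fixing any. Tadpoles with full guts often stop swimming, so your nonseeing set may include sighted animals and blur the anatomical comparison. Hold edited animals and controls in clean medium without food for about 24 hours, test in both directions, and then feed. Reserve feeding before a session for avoidance training. Record stillness separately, and select animals only once most swim and the controls follow well. Because this interval is a rule of thumb, verify activity and health in a small batch first.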